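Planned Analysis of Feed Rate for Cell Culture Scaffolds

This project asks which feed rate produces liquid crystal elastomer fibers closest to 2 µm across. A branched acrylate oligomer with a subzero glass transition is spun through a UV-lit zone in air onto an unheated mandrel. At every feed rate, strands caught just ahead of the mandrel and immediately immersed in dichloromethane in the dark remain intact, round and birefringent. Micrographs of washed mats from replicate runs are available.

Measured diameters will be taken at face value. They could mislead if soft strands arrived uncured, because spreading and merging would inflate their widths and washing would remove material. That situation would call for faster gelation, including trying a mandrel at about 50 °C. Here, however, the intercepted strands already withstand solvent and retain their order. They have gelled before arrival, so the existing collection conditions will stand.

An analyst unaware of the feed rates will sample image fields at random and measure widths perpendicular to each fiber's axis. Beads will be counted separately. We will summarize every run by its median diameter and interquartile range, so that numerous fibers from one mat are not mistaken for independent experiments.

We will then regress log median diameter on log feed rate, inspect the residuals, and estimate the rate corresponding to 2 µm without extrapolating beyond the sampled range. A fresh batch made at that rate, on the same unheated mandrel, will be washed and imaged to verify the prediction.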